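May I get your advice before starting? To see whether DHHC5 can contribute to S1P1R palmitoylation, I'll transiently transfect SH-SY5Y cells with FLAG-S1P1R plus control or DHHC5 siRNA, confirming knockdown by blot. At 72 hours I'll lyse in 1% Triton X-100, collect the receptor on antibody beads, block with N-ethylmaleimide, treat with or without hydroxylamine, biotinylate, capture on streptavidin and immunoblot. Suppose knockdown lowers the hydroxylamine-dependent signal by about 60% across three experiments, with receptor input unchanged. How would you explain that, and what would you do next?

Hydroxylamine exposes cysteines that carried thioesters, so a weaker signal from equal receptor input suggests less S-acylation, provided both samples are recovered alike.

Triton deserves a look because it can leave palmitoylated proteins in detergent-resistant membranes. To mimic this result, however, knockdown would have to move over half the previously soluble acylated receptor into the pellet without noticeably changing input. That is unlikely, and blotting the pellet would check it.

Incomplete N-ethylmaleimide blocking, sticky beads or shed antibody heavy chain could add background near the receptor, but this would also appear without hydroxylamine. Residual N-ethylmaleimide could cap newly exposed thiols, but should do so equally in both arms. Neither problem readily explains a repeated, selective 60% fall.

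The likeliest explanation is that DHHC5 contributes substantially to S1P1R palmitoylation, with the remainder reflecting residual DHHC5 or other acyltransferases. The next step is rescue with siRNA-resistant DHHC5 alongside the catalytically inactive C134S mutant. Restoration by the wild type alone would exclude an off-target explanation and show that catalysis is required. Alkynyl-palmitate labelling and mutation of the receptor's C-terminal cysteines would then confirm the modification and its sites, while proof of direct transfer would require purified components.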